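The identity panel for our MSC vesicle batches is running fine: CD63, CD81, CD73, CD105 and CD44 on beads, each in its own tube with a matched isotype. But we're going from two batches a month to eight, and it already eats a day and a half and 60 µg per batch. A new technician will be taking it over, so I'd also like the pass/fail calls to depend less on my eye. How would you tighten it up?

I'd move to a 96-well plate, shrink the reactions and score every batch against a frozen reference. Keep the beads, clones and fluorochromes, since they work and you'll have less to revalidate.

Run four batches together every fortnight, with one overnight bead incubation per batch, split into wells for staining the next morning. Reduce beads and vesicles in proportion so that loading per bead stays constant. A few thousand singlet beads give a stable median, so try a half and a quarter of your present scale, aiming for about 15 µg per batch. Check that halving the vesicles alone lowers the signal, because saturated beads can hide a weak batch. Share isotypes wherever subclass, fluorochrome and concentration match, which could take ten tubes down to six or seven wells.

Freeze a large, good batch in single-use aliquots at −80 °C and include it on every plate, along with blocked, vesicle-free beads stained with each antibody. Lock the gates in a template and set the cytometer to fixed calibration bead targets. Have a spreadsheet calculate each marker's median over isotype and its background-subtracted median as a percentage of the reference. Set provisional limits from historical good batches, then refine them after about 20 batches using the mean ± 3 SD of log values. Check that a processed medium blank and a deliberately underloaded sample fail. Before fixing the CD73, CD105 and CD44 limits, also run equal amounts of identically processed vesicles from cells confirmed to lack each marker. Antibodies can stain vesicles above isotype without their target, so each lower limit must sit clearly above that background. An out-of-range reference invalidates the run, while a failed marker in a valid run gets one repeat under a written rule.

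Run old and new formats side by side on three to five batches, with the technician testing the same material independently, so the comparison doubles as training. Overlap new antibody, bead and reference lots before the old ones run out, keeping frozen negative vesicles for those checks.

If material is still tight, combine the markers into two small panels, checking each against its single stains. I'd leave that until last, because spillover and antibody crowding can shift the dimmer signals.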